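A cytometrist would naturally assume that a mild detachment enzyme releases macrophages and leaves their markers alone. Yet I read that prolonged warm Accutase lowers CD11b staining, probably by clipping the protein. What I take from this is that an enzyme destroys whatever susceptible material it reaches, and the readout cannot separate intended losses from accidental ones.

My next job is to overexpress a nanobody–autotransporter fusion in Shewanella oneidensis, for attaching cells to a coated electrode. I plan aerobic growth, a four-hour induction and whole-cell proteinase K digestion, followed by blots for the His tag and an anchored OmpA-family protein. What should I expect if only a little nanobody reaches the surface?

My equivalent of CD11b is fusion left in the periplasm, which becomes reachable if expression damages the envelope. The cytometrist underestimates a marker; I would underestimate the internal pool and so overestimate display. I might see a large drop beside a steady control, and waste electrodes on it.

In E. coli with difficult fusions, OmpA can remain around 90% intact as soluble SurA approaches half, so a 50% fusion loss may reflect hardly any display. I can only suspect this in Shewanella. To find out, I'll blot a protease-sensitive soluble periplasmic protein in the same mock and digested samples. If the nanobody is mostly inside, the two should fall roughly together. I'll credit only a clearly greater loss of fusion, confirmed by staining unpermeabilised cells.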